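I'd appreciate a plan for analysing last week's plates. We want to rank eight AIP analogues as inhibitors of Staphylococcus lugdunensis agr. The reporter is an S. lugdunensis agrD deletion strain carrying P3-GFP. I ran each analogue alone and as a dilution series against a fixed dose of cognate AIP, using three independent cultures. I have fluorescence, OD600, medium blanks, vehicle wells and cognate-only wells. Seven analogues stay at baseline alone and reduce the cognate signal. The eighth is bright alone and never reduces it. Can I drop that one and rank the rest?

Yes, set the eighth aside as an agonist and rank the other seven by IC50.

Activation by a lone peptide can mislead when AgrC and AgrA are expressed in Bacillus subtilis. Some native inhibitors switch such reporters on, so the direction has to be confirmed in the original species. Your measurements were made in S. lugdunensis, which is the species you are asking about, so the ordinary analysis applies.

1. Subtract the medium blanks from both fluorescence and OD600, then divide the first by the second to obtain F for each well.
2. Check that vehicle and cognate-only wells are clearly separated on every plate. Exclude doses that noticeably reduce growth, since unhealthy cells can go dim for reasons unrelated to agr.
3. For analogues added alone, calculate activation as (F_sample − F_vehicle)/(F_cognate − F_vehicle). Report this for the eighth analogue along with the concentration used. It activates alone and does not inhibit in competition, so it has no place in the inhibitor ranking.
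4. For the mixtures, calculate percent inhibition as 100 × (F_cognate − F_mixture)/(F_cognate − F_vehicle), using controls from the same plate.
5. Fit a four-parameter logistic curve against log concentration for each analogue and each independent culture. If inhibition never reaches half, report the IC50 as above your highest dose instead of extrapolating.
6. Average the log IC50 values across cultures and give confidence intervals. Rank from lowest to highest, treating differences within experimental scatter as ties. List maximal inhibition too, because a potent compound may still leave some signal.
7. State the cognate AIP concentration and the reading time beside the table, since the IC50 of a competitive inhibitor depends on how much agonist it faces.

You can report the result as the inhibitor ranking for this strain under your assay conditions. The plates you already have are enough for that.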